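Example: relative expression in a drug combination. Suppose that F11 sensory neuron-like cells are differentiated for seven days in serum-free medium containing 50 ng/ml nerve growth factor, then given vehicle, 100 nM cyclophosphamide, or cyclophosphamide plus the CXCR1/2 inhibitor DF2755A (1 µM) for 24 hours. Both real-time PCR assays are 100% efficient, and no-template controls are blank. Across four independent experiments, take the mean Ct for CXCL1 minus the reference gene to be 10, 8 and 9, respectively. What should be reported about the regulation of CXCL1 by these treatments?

Let's start with the arithmetic. At 100% efficiency, each cycle represents a factor of two. Taking vehicle as our calibrator, we get a ΔΔCt of −2 for cyclophosphamide and −1 for the combination, giving relative expression of 4 and 2. All three groups share the same differentiation, serum-free medium and growth factor, so that background is accounted for.

Could the treated cells differ because they are dying? We would need enough injury to provoke a stress response or substantially change the surviving population. Cyclophosphamide is a prodrug activated mainly by liver cytochrome P450 enzymes, which these cells should largely lack, and 100 nM is far below even the usual cytotoxic concentrations of its activated forms. Nor is 1 µM of the inhibitor likely to kill them. Simple cell loss would also reduce target and reference together and cancel in the subtraction. Toxicity is therefore a poor explanation, although the same chemistry means we should not attribute the response to acrolein or equate it with bladder exposure in an animal.

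What would not cancel is a treatment effect on the reference gene itself. To create the whole result, its abundance per unit RNA would have to fall fourfold with cyclophosphamide and then double when the inhibitor was added. That is unlikely for an ordinary reference under such mild exposures, and we can check it in the raw Ct values we already have.

We should report that cyclophosphamide raised normalised CXCL1 mRNA about fourfold over vehicle, and that adding DF2755A halved that level, leaving it about twofold above vehicle. This is partial attenuation, with uncertainty to be calculated from the four experiments' ΔCt values. The finding concerns transcript abundance, and without an inhibitor-only group we cannot say whether DF2755A specifically opposes the induction or also lowers basal expression.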